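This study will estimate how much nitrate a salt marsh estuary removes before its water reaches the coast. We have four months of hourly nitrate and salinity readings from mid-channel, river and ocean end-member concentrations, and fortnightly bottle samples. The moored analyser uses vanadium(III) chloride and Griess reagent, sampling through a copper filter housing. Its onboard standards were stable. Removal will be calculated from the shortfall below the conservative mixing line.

A direct calculation could credit the marsh with removing nitrate that the analyser simply missed. Vanadium(III) converts leached copper to Cu(I), which appears to destroy the dye's diazonium precursor and also impairs nitrate reduction. Losing around a third of the signal is plausible. Standards that bypass the housing would remain stable throughout.

The analysis will therefore proceed in this order.

1. We will match bottles collected away from the intake to simultaneous readings and plot 100 × (analyser/bottle − 1) against salinity.
2. We will measure fresh water from across the tide through the existing housing and an all-plastic replacement, reproducing the hourly standing time. We will compare 100 × (existing/plastic − 1) with replicate scatter.
3. We will use the hourly record only if both checks show negligible bias. Otherwise, we will estimate removal from the bottles and report the wider uncertainty. We will not rescale by one factor, since the error tends to increase with salinity and can distort the mixing curve.
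4. Further monitoring will use a regularly replaced polymer filter in plastic fittings.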